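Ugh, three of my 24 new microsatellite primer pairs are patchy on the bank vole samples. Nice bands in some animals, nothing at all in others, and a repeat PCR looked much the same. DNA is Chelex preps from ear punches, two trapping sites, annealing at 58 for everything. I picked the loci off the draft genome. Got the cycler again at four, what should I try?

My best bet is null alleles: variants under the primers that stop them binding in some animals. Bank voles are very polymorphic, and your primers match just one draft assembly. The other candidates are that 58 is too stringent for these three pairs, that they are more sensitive to inhibitors or degradation in the Chelex preps, or that a locus is on the Y.

Before four, compare which animals fail. If different animals drop out at each locus but work for the other 21, suspect the primer sites, especially if failures cluster by trapping site. If the same animals fail all three, suspect the DNA, particularly if these are your longest products. Check their sex too: bands in males and none in females point to Y linkage. A draft built from a male can contain Y sequence, even in scaffolds labelled X or autosomal. No PCR tweak will rescue that, so leave any such pair out of the rerun and your autosomal panel.

For each remaining pair, take four failures, two good animals and a water control, and run a gradient from 50 to 60 for 35 cycles. Without a gradient block, use 52. Include the failures both neat and diluted 1:10, and spin the preps first and pipette from the top, since stray Chelex beads bind magnesium.

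If bands of the right size appear at lower temperatures, you have a mismatch or marginal primers. A touchdown from 60 to 50, dropping a degree per cycle and followed by 25 to 30 cycles at 50, with 2 to 2.5 mM magnesium, is a good working protocol. If dilution rescues them, it's inhibition, so dilute routinely and add BSA at about 0.4 µg/µl. If neither helps, re-extract any animals that fail all three, and otherwise move the primers, avoiding repeats in the flanks. Sequencing a couple of failures with outer primers will show any mismatch.

Even after a rescue, check for homozygote excess within each site using Micro-Checker or Genepop, because animals with one null copy give a perfectly nice band and get scored as homozygotes. Do that for all 24 loci. If these three stay awkward, drop them, as 21 good loci are plenty for most population or parentage work.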